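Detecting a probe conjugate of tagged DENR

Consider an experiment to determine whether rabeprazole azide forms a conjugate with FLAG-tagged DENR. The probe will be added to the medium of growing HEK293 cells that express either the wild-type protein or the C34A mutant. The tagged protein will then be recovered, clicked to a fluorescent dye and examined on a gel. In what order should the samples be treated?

Label the cells first, and block with N-ethylmaleimide (NEM) afterwards. This conventional order works for rabeprazole azide in cells.

A different order deserves consideration when the material is purified DENR–MCTS1. Left uncapped, that complex gives a weak, diffuse DENR band and label on its partner. NEM might be expected to compete with the probe, but the zinc site still labels, and the band is stronger and cleaner on qualitative inspection. There, one includes at least 1 mM NEM with the probe and compares this with a prompt quench, since neither order is known to be superior. In the present experiment, however, the probe meets DENR inside living cells. No benefit of co-treatment has been established for them, and NEM would alkylate thiols throughout the cell during the exposure.

1. Treat wild-type and C34A cultures with the same concentration of probe for 15 or 90 minutes. Either duration works. Include a culture given vehicle alone.

2. Remove the medium and block with 100 mM NEM before lysis. This caps free thiols, which react with the click dye and may also displace the label.

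3. Lyse the cells and recover DENR through its tag. Keep DTT and other reducing agents out of all buffers, because the probe is attached through a disulfide.

4. Click with DBCO–Cy5, taking 1 µM for 2 hours as a starting point. Treat the vehicle sample identically so that it reveals background from the dye.

5. Run a non-reducing gel and scan its fluorescence. Blot for the tag to confirm that similar amounts of DENR were recovered, since a poorly expressed mutant would also give a faint band.

A fluorescent band at the size of tagged DENR, well above the vehicle lane, indicates a conjugate. Its loss in the zinc-deficient mutant supports dependence on the zinc site. These cultures need no comparison of blocking orders, so proceed with probe followed by NEM.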